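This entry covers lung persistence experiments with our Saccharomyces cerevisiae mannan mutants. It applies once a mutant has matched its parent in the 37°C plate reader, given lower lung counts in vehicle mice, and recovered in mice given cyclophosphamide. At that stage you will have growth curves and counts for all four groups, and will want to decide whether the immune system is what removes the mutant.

Healthy mice approach 38°C nightly, and cyclophosphamide can cool them by about 1°C.

1. Measure mutant-to-parent growth ratios at 36, 37, 38 and 39°C, because a mutant that thrives at 37°C can fail one degree higher.
2. Record both groups' core temperatures day and night, because daytime readings miss the peak.
3. If the ratio is worse at vehicle temperatures, warm treated mice to match controls, because cooling alone could produce mutant-specific rescue. Losing the rescue supports a thermal cause.

Evidence for this explanation is limited, so test it for each strain.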